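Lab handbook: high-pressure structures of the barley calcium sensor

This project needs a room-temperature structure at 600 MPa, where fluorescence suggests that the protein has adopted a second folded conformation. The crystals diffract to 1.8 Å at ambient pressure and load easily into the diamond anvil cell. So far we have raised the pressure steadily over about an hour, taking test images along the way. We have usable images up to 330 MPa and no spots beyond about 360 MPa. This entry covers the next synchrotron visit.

Leave a fresh crystal overnight near 240 MPa before going higher. The loss of spots at 360 MPa may mark a conformational transition, and the usable range could extend to twice that pressure. The proposed explanation is that fast compression mixes conformers and destroys long-range order, whereas cooperative switching of the lattice is slow. Do not count on a wait at 600 MPa to restore that order.

1. Stabilize the crystals in the pressure medium and collect an ambient reference in it. Additives such as concentrated PEG can bind and order loops, which could be mistaken for a pressure effect.
2. Confirm the threshold from the existing images, or compress an expendable crystal while tracking resolution and cell volume. Fluorescence in solution is a poor guide because packing shifts the equilibrium.
3. Bring a fresh crystal to about two-thirds of the threshold, here 240 MPa. Check that volume is still falling linearly, since the wait belongs clearly below the transition.
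4. **Hold for 12–16 hours.** This step matters most, so book beamtime around it. Keep the crystal even if its spots weaken, because diffraction can improve beyond the transition.
5. Remeasure the pressure, which may have drifted, and climb to 600 MPa. Steps of 50 MPa every 5–10 minutes are reasonable but untested.
6. Collect once pressure and cell dimensions are stable, so that all frames describe one state. If diffraction fails, use a fresh crystal with a longer hold or another holding pressure.
7. Plot cell volume against pressure and look for a break, which may be an expansion. Compare coordinates and B-factors across it to see what changed.

Evidence for this schedule is narrow, and neither the minimum wait nor the best holding pressure is known. Check whether your held crystal outlasts the steadily compressed ones. Expect little benefit if the protein unfolds or its new shape cannot fit the lattice.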